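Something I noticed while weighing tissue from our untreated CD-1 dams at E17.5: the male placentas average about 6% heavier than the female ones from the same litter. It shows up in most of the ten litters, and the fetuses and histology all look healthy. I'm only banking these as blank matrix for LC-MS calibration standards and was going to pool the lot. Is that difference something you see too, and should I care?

Yes, that is a recognised sex difference in mice. Male placentas tend to be a little heavier in late gestation, and 6% with healthy fetuses and normal histology is unremarkable. It doesn't matter for blank matrix, because you homogenise at a fixed ratio of tissue to buffer, so go ahead and pool them.

1. Set aside a few placentas from each of six litters first if you'll be validating the method, since selectivity and matrix effect checks need individual sources.
2. Trim, rinse and blot the rest as you will your study samples, because residual blood and decidua are more likely to affect the matrix than sex is.
3. Homogenise on ice at your study ratio, typically 1 g to 3 mL of water or buffer.
4. Run an extract without analyte or internal standard to confirm that nothing interferes at your retention times.
5. Store at minus 80°C in aliquots sized for one curve plus QCs, mixing as you dispense because homogenate settles quickly.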